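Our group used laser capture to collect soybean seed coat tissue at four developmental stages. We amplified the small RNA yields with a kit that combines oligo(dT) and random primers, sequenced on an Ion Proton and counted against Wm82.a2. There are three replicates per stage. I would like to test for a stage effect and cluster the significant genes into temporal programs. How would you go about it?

Libraries like these arise by copying whatever RNA the primers reach, including rRNA, whose share can vary between captures. Wm82.a2 annotates dozens of ribosomal DNA fragments as genes, so those reads become gene counts. If the share differs by stage, the fragments can pass your test together and form a tight, misleading developmental cluster.

Before clustering, run barrnap on the assembly and intersect its predictions with gene coordinates. Add transcripts matching nuclear or organellar rRNA at around 90% identity over 100 bases. Set these aside, keeping ribosomal protein genes, then normalize and fit the stage effect with one row per locus. For each stage contrast, give the numbers rising and falling with and without the flagged entries.

Also compute f, the proportion of each library's reads that match rRNA, and plot it by stage and capture session. The flagged profile, scaled to mRNA, should roughly follow f/(1−f). Examine any remaining cluster that tracks f among replicates. This approach is untested for your design, so cluster both ways to see what changes.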